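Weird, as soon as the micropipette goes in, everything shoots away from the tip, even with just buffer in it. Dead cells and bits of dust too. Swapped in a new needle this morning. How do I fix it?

Liquid is almost certainly flowing out of the tip, since dead cells and dust move too. The new needle probably has a wider or chipped opening, so your usual pressure is now too much.

Turn the holding (compensation) pressure to zero, then raise it while watching nearby dust, stopping just before it drifts away. If particles get sucked in, add a little more.

If flow continues at zero, disconnect the tubing to release trapped pressure. If it still flows, gravity is probably driving it, so load less liquid or lower any attached reservoir. Failing that, fit another needle with an opening around 0.5 to 1 µm, and check the puller settings if the whole batch leaks.

Before loading attractant, confirm that dust stays put for a minute beside a buffer-filled tip.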